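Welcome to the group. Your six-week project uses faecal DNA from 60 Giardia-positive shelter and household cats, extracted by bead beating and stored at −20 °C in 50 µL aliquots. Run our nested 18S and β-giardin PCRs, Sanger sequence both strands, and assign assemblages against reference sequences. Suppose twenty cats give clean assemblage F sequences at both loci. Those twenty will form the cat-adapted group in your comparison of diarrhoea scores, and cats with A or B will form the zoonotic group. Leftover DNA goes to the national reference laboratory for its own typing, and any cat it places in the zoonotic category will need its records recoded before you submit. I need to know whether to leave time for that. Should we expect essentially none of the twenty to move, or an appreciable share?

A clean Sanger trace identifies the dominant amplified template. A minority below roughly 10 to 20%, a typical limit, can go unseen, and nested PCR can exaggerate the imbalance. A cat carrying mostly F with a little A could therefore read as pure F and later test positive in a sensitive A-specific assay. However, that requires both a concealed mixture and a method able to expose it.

A change of primers could be enough to supply the method. Differences in amplification efficiency compound at every cycle, so the assemblage that dominates a product need not dominate the extract. Even ordinary sequencing at the reference laboratory could therefore return a different assemblage from the same tube. As for the mixture, shelter housing offers repeated exposure, and selecting clean traces removes only those mixtures that these particular primers display.

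The argument stops there, since it gives neither the direction of any bias nor its size. Those are empirical matters, known only from experimental findings. Assemblage B is frequently missed by both 18S and β-giardin, and it can turn up at gdh in an appreciable share of cats that appear to carry only F. The basis for this is narrow, and the share will vary with the population and protocol.

The working forecast is therefore that several of the twenty could move, and time should be reserved for recoding and repeating the comparison. The DNA should go out early, with a request for an assay able to detect B in a mixture. The cat-adapted group remains provisional until that assay has worked, because failed amplification cannot confirm the absence of B.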